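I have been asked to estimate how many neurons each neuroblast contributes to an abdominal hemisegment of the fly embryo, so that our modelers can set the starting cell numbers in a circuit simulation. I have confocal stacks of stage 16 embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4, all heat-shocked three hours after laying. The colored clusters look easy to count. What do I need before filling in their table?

I should add a separate cohort shocked at stage 11 (6–7 hours at 25°C), keeping the existing stage 5–8 cohort for early lineages. Recombination appears to occur once neuroblasts delaminate, rather than in the neuroectoderm, so my stacks probably undersample late lineages. I can check by tallying lineages per cohort.

The switch often seems to follow the first division, leaving first-born neurons such as aCC and pCC outside the clone. I will treat my counts as minimums and compare them with DiI-labeled reference lineages before the modelers get any totals.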